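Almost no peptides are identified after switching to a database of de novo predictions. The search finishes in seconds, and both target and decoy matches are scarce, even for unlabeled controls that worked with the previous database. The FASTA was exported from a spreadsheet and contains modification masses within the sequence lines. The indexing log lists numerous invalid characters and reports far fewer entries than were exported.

The FASTA is almost certainly malformed. The indexer is rejecting entries containing modification masses, leaving little to search, which explains both the speed and the missing decoys.

Rebuild it with a script from the original de novo output:

- Remove modification masses, brackets and terminal tags while keeping the residues. Delete named modifications whole, or their letters may be read as amino acids.
- Write plain text with a unique header beginning with ">" and an uppercase sequence on the next line. Remove quotes, commas, spaces and duplicate sequences.
- Declare modifications in the search settings, typically fixed carbamidomethyl cysteine and variable methionine oxidation, plus any common ones you stripped.
- Delete the old index files and regenerate decoys, because a cached index can preserve the failure.

Confirm that the log shows no invalid characters and the expected entry count, then search one unlabeled control. Spiking in a few hundred peptides previously identified in that run makes this diagnostic. If they return but the predictions don't, examine de novo quality and score filtering. If they also fail, check length limits and digestion settings, using no cleavage for entries that are already peptides.

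Keep the previous database as a fallback, and append the cleaned predictions if they add identifications. Include only high-scoring ones (start above 0.99 for Casanovo), since wrong same-mass variants can displace correct matches.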